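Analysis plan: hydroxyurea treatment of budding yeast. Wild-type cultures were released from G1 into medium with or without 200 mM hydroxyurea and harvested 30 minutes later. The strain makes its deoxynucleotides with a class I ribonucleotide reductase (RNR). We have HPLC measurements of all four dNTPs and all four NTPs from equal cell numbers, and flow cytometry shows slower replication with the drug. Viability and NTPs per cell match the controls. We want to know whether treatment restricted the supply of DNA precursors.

We will compare dNTP amounts per cell directly and read marked decreases as restricted supply.

A different prediction would be needed if the drug slowed replication while sparing RNR, as hydroxyurea can in organisms that rely on a class II enzyme. Unused dNTPs can then accumulate. Our yeast depends on a class I enzyme, which hydroxyurea inhibits, so the ordinary expectation of smaller pools applies. With viability and NTPs unchanged, neither dead cells nor a shifting reference will distort the comparison.

For each dNTP, we will convert peak area to picomoles using its standard curve, divide by the number of cells extracted, and express the result relative to the matched untreated culture. We will report all four amounts and fold changes, with their variation among cultures, beside the DNA profiles. Pool responses differ among laboratories, so we will check each nucleotide without assuming that all fall equally. Clear decreases in several, together with slowed replication, will be reported as consistent with RNR inhibition.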